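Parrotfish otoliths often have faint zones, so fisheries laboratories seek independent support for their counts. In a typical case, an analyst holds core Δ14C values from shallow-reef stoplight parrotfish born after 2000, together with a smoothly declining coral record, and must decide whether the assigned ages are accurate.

First measure whether the coral agrees with local fish. Analyse age-0 otoliths and edges of archived adult otoliths with known capture dates, regress Δ14C on formation date, and compare slope and level. Even a smooth record from beside a river can lie too high, so the site cannot tell you the offset's sign. For cores matching the coral, age error ≈ −(coral − known-age Δ14C)/|slope|. A coral 5‰ high thus endorses ages about two years too young. Judge the counts against the otolith line.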